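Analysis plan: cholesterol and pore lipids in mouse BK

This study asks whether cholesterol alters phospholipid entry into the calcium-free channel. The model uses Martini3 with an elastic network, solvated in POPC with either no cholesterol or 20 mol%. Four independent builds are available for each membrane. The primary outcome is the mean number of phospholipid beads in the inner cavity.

The natural first analysis compares these builds directly. However, their cavities may stay wet where atomistic BK dries, suppressing entry and showing a membrane effect that drying could erase. We will therefore run both membranes wet and dry, with matching weak backbone restraints. Dry systems will have cavity water removed and held out by a water-only repulsive sphere, initially 1.1 nm in radius. We will estimate the cholesterol effect separately in each condition. Because precedent is sparse, we will verify hydration by counting water, and treat the dry pore as fully closed only tentatively.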